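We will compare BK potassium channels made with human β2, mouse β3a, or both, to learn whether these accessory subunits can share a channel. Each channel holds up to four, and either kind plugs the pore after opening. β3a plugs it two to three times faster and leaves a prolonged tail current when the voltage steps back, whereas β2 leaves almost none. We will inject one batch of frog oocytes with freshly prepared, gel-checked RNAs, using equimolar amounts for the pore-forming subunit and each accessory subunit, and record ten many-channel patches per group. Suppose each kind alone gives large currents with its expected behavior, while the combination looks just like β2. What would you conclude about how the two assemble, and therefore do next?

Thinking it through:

A combination that looks like β2 tempts us to say that the subunits cannot share a channel. But if they formed separate channels in comparable numbers, a many-channel patch would sum both populations, and we would still see prolonged β3a tails. Separate assembly alone does not explain their absence.

Could β2 simply mask β3a within shared channels? The plugs compete for one pore, and β3a is two to three times faster. With two of each, β3a should arrive first about 70 percent of the time, and even one against three should win 40 to 50 percent of the time. β2 might take over during a long step if it holds on more tightly, but we should still see faster initial inactivation. Assuming the plugs act independently, pure β2 behavior suggests that few channels contain β3a at all.

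Degraded RNA or poor oocytes are unlikely explanations, given the gel check, the shared batch and the expected currents with β3a alone. However, equal RNA does not guarantee equal protein, because these subunits, from different genes and species, can differ in translation, stability and assembly. Alone, β3a has no rival, so even a modest supply could fill enough sites to look normal. Together, they compete for four sites per channel, and a large excess of β2 protein could crowd it out. Large currents mainly tell us that the pore-forming subunit is plentiful.

We would therefore conclude nothing yet about whether they can share a channel. The likeliest risk, though unproven, is that β2 has swamped β3a. We should lower β2 RNA stepwise relative to β3a, holding the pore-forming RNA fixed, until both behaviors appear, and then record single-channel patches at that ratio. One channel that gives β3a tails on some sweeps and β2 behavior on others, beyond the variation with either subunit alone, would show sharing, whereas channels that each keep to one behavior would favor separate assembly.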